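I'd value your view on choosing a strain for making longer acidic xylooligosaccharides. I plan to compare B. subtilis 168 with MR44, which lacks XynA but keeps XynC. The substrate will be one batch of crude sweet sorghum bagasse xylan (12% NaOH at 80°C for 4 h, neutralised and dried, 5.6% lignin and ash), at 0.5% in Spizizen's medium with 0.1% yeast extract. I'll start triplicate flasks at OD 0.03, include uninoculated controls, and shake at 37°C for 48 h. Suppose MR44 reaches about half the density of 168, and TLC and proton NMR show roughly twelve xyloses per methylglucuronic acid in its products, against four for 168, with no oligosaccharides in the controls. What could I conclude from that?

Let's start with what we measure. NMR gives us an average ratio of xylose to methylglucuronic acid, so undigested xylan could also read twelve. If MR44 cut nothing, though, its TLC would resemble the controls, with material staying at the origin. We see oligosaccharides only with cells, so cleavage is real. Since XynC cuts beside glucuronic acid branches, leaving about one per fragment, the ratio is a reasonable guide to length.

Could lignin be holding MR44 back? We have 5 g/L of substrate, so lignin and ash together contribute only 0.28 g/L. That is unlikely to inhibit much, and both strains receive the same batch. We would need a strongly strain-specific effect, which losing a secreted xylanase gives us no reason to expect. More simply, XynA releases small, usable sugars, so MR44 gets less food and leaves more xylose in its products.

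We can conclude that MR44 is the better choice for longer acidic xylooligosaccharides from this xylan, averaging roughly twelve xyloses per acid group against four. Its lower density fits the loss of XynA. We should describe the product as a mixture of lengths and measure recovered mass before quoting a yield.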